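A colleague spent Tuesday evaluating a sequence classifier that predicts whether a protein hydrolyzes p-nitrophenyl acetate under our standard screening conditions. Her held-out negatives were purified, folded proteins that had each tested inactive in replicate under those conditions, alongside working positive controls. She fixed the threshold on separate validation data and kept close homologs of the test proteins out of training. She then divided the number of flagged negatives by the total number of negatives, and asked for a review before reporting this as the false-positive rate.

Her calculation is appropriate, and she can report it under that name.

The first thing to establish in a review like this is how a protein became a negative. When negatives are database entries that merely lack EC numbers and catalytic-activity annotations, some may be enzymes whose activity is recorded elsewhere. A model that recognizes them is charged with errors, so those negatives need grading by their other annotations before the rate is interpreted. Here, every negative was tested for the very activity being predicted, with folded protein and a working assay. The labels rest on measurements, and an annotation audit is unnecessary.

She can finish the evaluation in the ordinary way.

1. Keep the threshold chosen on the validation data. Adjusting it after seeing test predictions would make the estimate optimistic.
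2. Count the inactive proteins called active as false positives, FP, and those called inactive as true negatives, TN.
3. Calculate FP/(FP + TN), and give both counts so that readers can see how much evidence supports the figure.
4. Add a 95% binomial confidence interval, such as the Wilson interval. If many test proteins are close relatives of one another, bootstrap whole sequence clusters instead, because their errors may be correlated.
5. Report sensitivity on held-out active proteins at the same threshold, since a model can achieve a low false-positive rate simply by flagging very little.
6. State the substrate, assay conditions and detection limit, which together define what inactive means.

The flagged negatives should be treated as model errors. Some might catalyze other reactions, but that has no bearing on a prediction about this substrate under these conditions. Likewise, an esterase-like database name would be no reason to remove a measured negative from the denominator.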